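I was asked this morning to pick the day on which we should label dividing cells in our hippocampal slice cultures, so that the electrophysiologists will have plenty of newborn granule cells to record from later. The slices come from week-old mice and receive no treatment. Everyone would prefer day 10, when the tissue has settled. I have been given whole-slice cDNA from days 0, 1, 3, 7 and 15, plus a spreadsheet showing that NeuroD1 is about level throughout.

If I approved day 10 from that spreadsheet, I could send my colleagues hunting for cells that are hardly being born. Bulk NeuroD1 can stay level in cultured slices while granule cell production drops about 90% within a week. Its stage specificity in the animal doesn't make it trustworthy here.

So I need to rerun the cDNA for DCX, and for Hes5 if there is enough. I'll take ΔCt as target Ct minus reference Ct and plot 100 × 2^−(ΔCt − mean day 0 ΔCt). I must check that day 0 means freshly cut tissue, or I'll miss the early fall.

I expect roughly half by day 3 and 20–30% later, which would argue for labeling in the first couple of days. I can't turn those percentages into cell yields, since they understate the loss and rest on limited evidence.

Before we book the rig, I'll give sister slices 48 hours of BrdU from day 0 or day 7, wait another 14 days, and count BrdU/Prox1 double-positive cells per dentate area. For now, I'll recommend labeling early.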